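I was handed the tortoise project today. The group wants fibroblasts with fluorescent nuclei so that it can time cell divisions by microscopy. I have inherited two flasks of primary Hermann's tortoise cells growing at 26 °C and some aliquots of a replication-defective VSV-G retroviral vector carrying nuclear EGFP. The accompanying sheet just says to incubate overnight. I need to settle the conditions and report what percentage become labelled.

Overnight in which incubator, though? My instinct says 26 °C, but what suits a tortoise will probably hold back a mammalian vector. I should pick the infection temperature separately: 16 hours at 37 °C under biosafety level 2, followed by fresh medium and normal growth at 26 °C. Sea turtle cells tolerate that, but I cannot assume mine will. I'll first try equal doses at 26, 30 and 37 °C, with uninfected controls, and count the fluorescent cells that keep dividing. If warming damages them, I'll shorten it or use 30 °C.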